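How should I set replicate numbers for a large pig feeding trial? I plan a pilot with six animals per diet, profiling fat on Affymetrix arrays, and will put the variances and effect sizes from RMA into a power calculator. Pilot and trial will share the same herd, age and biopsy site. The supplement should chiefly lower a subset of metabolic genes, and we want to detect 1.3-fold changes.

People usually ask whether a pilot is representative, but yours matches the trial in herd, age and tissue. I would look instead at the calculator's inputs, which are small differences taken from normalized data with an uneven balance of ups and downs. Bringing samples onto a common scale can leave warping that depends on signal level, and uneven change probably makes this likelier. Any later calculation takes the warping for biology.

Your supplement's mainly downward effect puts you at risk in two directions. Warping that differs among pigs on one diet inflates variance, so you would budget for too many animals. Warping between diets makes unchanged genes look responsive, possibly accounting for most modest hits, so you would overestimate the share of true effects and might budget for too few.

Settle whether RMA has left intensity-dependent skew before fixing a number. Make M-versus-A plots (log2 difference against average) for the diet means, and for every array against the 25% trimmed mean across arrays. If they lie flat along zero, use the values as they are.

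Otherwise, drop the controls and rank the N remaining probe sets in each array. Remove the (N − 5000)/4 with the most rank variance across all twelve, and repeat with fresh ranks until four rounds leave 5,000. Fit each array's lowess curve to that common set at span 0.25, and subtract it from all its values. Verify that the plots straighten and average replicate variance falls, then give the calculator the corrected estimates.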